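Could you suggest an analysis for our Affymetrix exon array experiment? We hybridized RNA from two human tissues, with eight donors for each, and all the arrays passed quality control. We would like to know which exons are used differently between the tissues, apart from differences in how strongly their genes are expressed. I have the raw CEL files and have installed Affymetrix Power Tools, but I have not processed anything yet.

A common choice is PLIER for exons and IterPLIER for genes, but that pairing turns expression differences into apparent splicing. The splicing index is the log2 exon change minus the log2 gene change. Because IterPLIER tends to report the larger change, exons appear skipped wherever a gene goes up and included wherever it goes down.

Use RMA for both instead. Run `apt-probeset-summarize -a rma` with `-s` for core probesets, then with `-m` for core meta-probesets, and leave the log2 output untransformed.

Add `-a dabg` with antigenomic background probes to the exon run, counting an exon as present in a tissue when p < 0.05 in at least four donors. Retain uniquely hybridizing exons present in either tissue, from genes with at least half their exons present in each. Compute exon minus gene signal on every array and test it between tissues.

Before reading the hits, plot the index against gene change. The correlation should be close to zero, and a clear downward slope suggests leftover expression. Confirm individual candidates by RT-PCR, since removing the bias does not establish any one event.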